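What happens to real cases that don't fit the definition?

Veterinary laboratories traditionally recognise the venereal subspecies of Campylobacter fetus by its failure to grow on 1% glycine. Some genuine isolates are mislabelled, probably because they tolerate slightly more than the rule allows, and genetic typing is needed to settle their identity.

Cell biologists count mammary progenitors by the visible organoids that single cells form in gel. Progenitors making tiny clones are scored as absent, and come to light when apparently empty wells are replated into a second colony assay.

Both criteria describe the familiar positive and systematically miss another kind.

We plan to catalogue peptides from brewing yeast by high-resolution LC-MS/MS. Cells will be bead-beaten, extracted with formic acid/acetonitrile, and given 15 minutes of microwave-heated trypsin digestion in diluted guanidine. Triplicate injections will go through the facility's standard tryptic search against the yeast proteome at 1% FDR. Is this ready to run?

Here a preset defines an acceptable peptide, and anything outside that definition goes uncounted. Standard searches usually permit two missed cleavages, so long, partly cut peptides would be overlooked like the tiny clones. The catalogue would look both smaller and better digested than the sample.

In bacteria prepared this way, such peptides can predominate, and permitting five gives roughly 2.4 times as many identifications. For yeast this is a suspicion, which the standard output cannot settle. Test it on a pilot:

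1. Plot neutral masses of all fragmented precursors. Thorough digests lie mostly below 3,000 Da.
2. Allow about 6,000 Da, with matching length and charge limits.
3. Search with two through five missed cleavages at 1% FDR, going higher if counts keep growing.
4. Verify that added peptides carry extra uncleaved sites and clearly outscore decoys.
5. Apply the smallest limit near the plateau throughout.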